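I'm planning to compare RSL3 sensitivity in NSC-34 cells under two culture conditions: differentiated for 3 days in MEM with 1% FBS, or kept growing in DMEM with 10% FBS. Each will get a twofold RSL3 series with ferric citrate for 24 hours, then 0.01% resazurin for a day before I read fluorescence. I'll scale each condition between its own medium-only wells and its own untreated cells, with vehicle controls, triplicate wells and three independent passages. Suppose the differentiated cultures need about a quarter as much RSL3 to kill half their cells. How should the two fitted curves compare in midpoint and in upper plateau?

The differentiated curve should have its midpoint at about a quarter of the RSL3 concentration, which is two steps to the left in your twofold series, or about 0.6 log units. Both upper plateaus should sit near 100%.

The plateaus match because of how you scale the data. Each condition's untreated cells define its own 100%, so wells with too little RSL3 to do harm will read close to that value, provided the vehicle and ferric citrate are tolerated. The growing cultures may well give more raw fluorescence, but that difference divides out. Greater sensitivity changes the concentration at which the curve falls, leaving its starting height alone.

Resazurin measures reducing activity, so you might wonder whether differences in metabolism or medium could distort the comparison. However, if a differentiated cell reduces half as much dye as a growing cell, that factor applies to both its treated and untreated wells and cancels. The matching medium-only blanks remove each medium's background. To create or erase a fourfold shift, the relationship between signal and survival would have to change substantially with dose, and differently in the two cultures. A day with the dye can compress the signal in dense wells and nudge a midpoint upward, but RSL3 killing curves are usually steep, so moderate compression moves the halfway point only a little. Cells killed by ferroptosis lose membrane integrity and stop reducing the dye, so the fall in signal should follow the killing closely enough to show a difference this large.

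Fit each passage separately and compare the log midpoints across the three passages, treating the triplicate wells as technical replicates. You should see two curves that start at the same height, with the differentiated one dropping earlier and a midpoint ratio of roughly four.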